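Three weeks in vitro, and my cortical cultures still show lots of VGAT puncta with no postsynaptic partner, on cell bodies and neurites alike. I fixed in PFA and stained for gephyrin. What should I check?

My best bet is that you are failing to detect gephyrin that is there. By three weeks, most VGAT boutons on healthy neurons should have a partner, and gephyrin staining is easily weakened by PFA. Compare sister coverslips using your current protocol, 4% PFA for just 5 to 10 minutes at room temperature, and methanol for 5 to 10 minutes at -20°C. Permeabilise the PFA samples with 0.2% Triton for 10 minutes and incubate primaries overnight at 4°C. If pairing recovers, keep the better fixation, bearing in mind that methanol quenches fluorescent proteins.

The most useful addition to that run is the GABA-A receptor gamma2 subunit. An antibody to its extracellular region can be applied live for 10 to 15 minutes before fixation. Receptor clusters opposite your unpartnered boutons mean that postsynaptic sites exist, with gephyrin either undetected or scarce. If you use mAb7a, try a second antibody, because its binding depends on gephyrin phosphorylation.

Next, inspect the raw images. If dim gephyrin clusters sit beside the rejected boutons, your threshold or overlap rule is too strict. Take short stacks and score neighbouring puncta, starting with centres within about 500 nm. Rotating one channel by 90 degrees gives a rough estimate of chance pairing. Include MAP2 and count only boutons touching somata or dendrites, since vesicle clusters in isolated axons often have no partner.

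If both gephyrin and gamma2 are missing despite good staining elsewhere on the coverslip, consider the culture itself. Sparse or stressed cultures can mature poorly, so look for beaded dendrites and compare a denser preparation with glial support. In very sparse cultures, GABAergic terminals can also face mismatched excitatory proteins, which PSD-95 staining would reveal.

Some unpaired puncta are normal, and some inhibitory synapses contain little gephyrin. If it stays patchy while the receptor staining looks good, count VGAT with gamma2 or neuroligin-2 instead.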